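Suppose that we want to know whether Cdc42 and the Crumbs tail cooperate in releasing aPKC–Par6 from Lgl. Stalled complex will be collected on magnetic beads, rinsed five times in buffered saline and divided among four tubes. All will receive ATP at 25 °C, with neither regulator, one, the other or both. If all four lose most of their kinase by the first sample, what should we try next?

Cooling is tempting, but consider first that the starting material has been through repeated rinses. A treatment meant to remove unwanted material can also remove something needed, leaving no sign that it was there. Clearing rice leaves for microscopy shows a similar pattern: fluorescent protein signal can vanish, possibly because fixation was poor, and positive cells are scored as negative.

The likely casualty here is ADP left from the kinase's first phosphorylation. Its slow departure appears to be what the regulators accelerate. Washed complexes behave as mostly empty, and ATP alone releases about 80% in under three minutes even at 16 °C. Cooling alone would therefore leave any cooperation hidden.

Rebuild the stalled state first. Incubate the beads with 10 µM ADP in 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl2, trying 10–15 minutes. At 16 °C, add 1.4 µM Cdc42 Q61L with 100 µM GTPγS, and 100 µM peptide, as each tube requires. Follow immediately with 100 µM ATP, sample at 2.5, 5, 10 and 15 minutes, and compare initial rates. If ATP alone still causes a sharp early drop, load for longer or raise the ADP.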